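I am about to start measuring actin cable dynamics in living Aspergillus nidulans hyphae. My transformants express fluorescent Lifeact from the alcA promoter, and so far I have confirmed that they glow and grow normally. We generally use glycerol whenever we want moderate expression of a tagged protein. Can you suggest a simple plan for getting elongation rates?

Change the medium first. Although glycerol suits GFP-tropomyosin, it allows enough Lifeact expression to stabilize cables and cut elongation to roughly a sixth, even in strains that grow well.

Culture your transformants overnight at 28°C in minimal medium with 2% threonine plus 0.01% glucose, and image them there. Induction tempered by slight repression makes less Lifeact than glycerol does, so cables regain most of their speed. Because experience with this recipe is limited, try neighboring glucose concentrations and keep the faintest trackable condition. Film at five to ten frames per second, then divide length gained by time taken.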